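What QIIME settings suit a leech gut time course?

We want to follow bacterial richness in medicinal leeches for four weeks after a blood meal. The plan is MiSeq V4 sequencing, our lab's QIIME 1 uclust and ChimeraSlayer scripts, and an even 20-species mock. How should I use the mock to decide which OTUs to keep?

Best answer: Use it to test the pipeline. Yours can report a hundred or more OTUs from that mock even after light filtering, and forcing the count down to 20 risks losing genuine gut bacteria. Remove OTUs with fewer than three reads, then those under 0.005% of the dataset's reads, and verify that every mock species survives. If the count is still several times too high, screen the extras for chimeras and contamination and move to UPARSE, mothur or a denoiser. Afterwards, compare cutoffs on replicate leech libraries, and keep the gentle one unless they too justify going higher.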